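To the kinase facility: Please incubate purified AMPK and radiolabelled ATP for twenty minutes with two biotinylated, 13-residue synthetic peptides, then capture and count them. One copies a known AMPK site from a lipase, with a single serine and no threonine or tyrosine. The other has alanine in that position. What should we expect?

Reply: Swapping a residue can take away more than its phosphate, confusing the comparison. In one bacterial kinase, replacing tail tyrosines with phenylalanine mimics phosphorylation, probably by breaking a contact between subunits. In phospholipase D1, alanine at Ser-505 reportedly kills basal activity while glutamine spares it, which is why activation studies at new sites should try both and select by resting activity.

That problem requires a working enzyme to damage. Your short peptides have no catalytic function, and only have to accept phosphate from AMPK. Alanine is the right control, so we will run the pair as requested. Expect labelling of the serine peptide and background counts from the other.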